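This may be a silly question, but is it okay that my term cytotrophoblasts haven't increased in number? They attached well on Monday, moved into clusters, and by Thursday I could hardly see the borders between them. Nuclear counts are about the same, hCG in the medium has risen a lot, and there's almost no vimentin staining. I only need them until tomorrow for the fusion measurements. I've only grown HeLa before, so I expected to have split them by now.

Yes, that's exactly what healthy term cytotrophoblasts do. Unlike HeLa, they essentially don't divide in culture. They cluster and fuse over about three or four days, so steady nuclear counts, fading borders and rising hCG all point to good differentiation. The scant vimentin says you have very little stromal contamination, too.

Don't split them, as syncytia won't replate well. Feed them as usual and measure tomorrow as planned. Borders are hard to judge by phase contrast, so use E-cadherin or desmoplakin with DAPI and score the fraction of nuclei in cells containing three or more. If you want a matching hCG value, save the medium before you fix.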